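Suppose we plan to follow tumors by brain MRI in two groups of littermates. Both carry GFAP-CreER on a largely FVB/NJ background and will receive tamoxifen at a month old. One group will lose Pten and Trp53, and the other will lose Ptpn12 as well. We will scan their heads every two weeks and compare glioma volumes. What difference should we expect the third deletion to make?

The biggest difference may lie outside the scan. One such driver line is active in rare skin endothelial cells. With that line, expect angiosarcoma in nearly all triple mutants and no cutaneous vascular lesions in the doubles. The driver reaches endothelium in both groups, but the gene combination decides whether these tumors grow.

So before booking the scanner, induce reporter mice, stain skin and brain for CD31, and hunt along the vessels for labeled endothelial cells, comparing against uninduced and Cre-negative controls. If you find even a few, schedule skin examinations and full necropsies alongside the imaging.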